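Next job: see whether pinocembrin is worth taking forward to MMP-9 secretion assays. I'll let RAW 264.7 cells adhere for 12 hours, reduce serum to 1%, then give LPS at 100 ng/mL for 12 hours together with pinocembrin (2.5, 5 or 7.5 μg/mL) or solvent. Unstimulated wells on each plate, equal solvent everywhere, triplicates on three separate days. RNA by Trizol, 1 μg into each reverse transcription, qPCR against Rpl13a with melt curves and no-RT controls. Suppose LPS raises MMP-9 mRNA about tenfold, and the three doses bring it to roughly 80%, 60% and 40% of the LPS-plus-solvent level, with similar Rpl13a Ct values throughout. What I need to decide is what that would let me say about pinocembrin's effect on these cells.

The main alternative I would weigh is that the cells are simply unwell in 1% serum. Similar Rpl13a Ct values argue against a shifting reference, but they cannot establish viability, because loading 1 μg of RNA evens out any cell loss. Still, losing cells would not itself lower MMP-9 relative to Rpl13a; the survivors would have to be stressed enough to respond poorly. Your doses are about 10 to 29 μM for only 12 hours, which makes that unlikely for pinocembrin. Your total RNA yields would reveal any substantial loss, and matched solvent already accounts for the vehicle.

The lowest dose represents only about 0.3 cycles, so I would not lean on it alone. The highest represents about 1.3 cycles, which is comfortably measurable and supported by the graded trend.

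If the pattern holds across the three days, you can say that pinocembrin dose-dependently reduces LPS-induced MMP-9 mRNA in RAW 264.7 cells, by about 60% at 7.5 μg/mL, leaving it roughly fourfold above resting levels. That does not yet identify a mechanism, establish specificity for MMP-9 or show reduced protein release. It does justify the secretion assays, where I would measure viability alongside, since cell number directly affects how much MMP-9 accumulates in the medium.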